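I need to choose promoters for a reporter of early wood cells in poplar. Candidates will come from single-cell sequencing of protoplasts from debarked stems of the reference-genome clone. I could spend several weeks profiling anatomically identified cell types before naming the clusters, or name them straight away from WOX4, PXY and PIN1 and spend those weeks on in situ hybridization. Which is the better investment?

Promoter sequence mismatches are little worry, since this is the reference clone. The second route, however, uses the same markers to propose an identity and to confirm it, so any unrecognised population sharing them passes twice. The oligodendrocyte antibody CC1 can stain neurons in injured spinal cord, and clean, repeatable staining doesn't reveal the mistake.

For me the impostor would be ray parenchyma, which expresses these genes and stays behind when most initials come off with the bark. Its in situ signal could look convincingly close to the cambium, and my "early" promoter would report an endpoint.

Results elsewhere are mixed, so I'll take the first route and check. I'll sequence microdissected rays, vessels and fibers in triplicate, identify their clusters by whole-transcriptome correlation and shared upregulated genes, and trace backward from them to choose promoters from the candidate origins.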